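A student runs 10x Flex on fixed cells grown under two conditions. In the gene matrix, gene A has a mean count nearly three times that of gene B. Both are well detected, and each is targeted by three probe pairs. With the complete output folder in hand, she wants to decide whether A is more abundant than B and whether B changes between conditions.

Question 1. What should she examine before concluding that A is more abundant?

She should examine per-probe means from the raw probe-by-barcode matrix, using real cells from both conditions and including zeros. A gene's probes can span more than a hundredfold in yield. If one carries B while three contribute comparably to A, that alone could explain the gap.

Question 2. How can she reduce such an imbalance?

She can compute r = probe mean / best probe mean within each gene and keep probes with r of at least 0.2. She then averages the kept probes in each cell and normalizes. Averaging all three would leave the distortion intact. She should also test cutoffs of 0.1 and 0.3 and confirm that dominant probes label the expected cells.

Question 3. Should these values replace her sums everywhere?

No. They are neither absolute abundances nor proven to be more accurate, so she should compare A with B both ways. For B across conditions, sums usually suffice because a constant efficiency largely cancels. Models requiring integers also need sums.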